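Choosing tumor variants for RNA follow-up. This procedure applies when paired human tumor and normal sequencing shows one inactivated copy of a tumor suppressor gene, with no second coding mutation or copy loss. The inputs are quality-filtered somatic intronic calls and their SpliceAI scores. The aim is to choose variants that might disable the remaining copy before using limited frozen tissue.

1. Start without a SpliceAI threshold, because branchpoint damage can score zero.
2. Select substitutions and deletions overlapping experimental or predicted branchpoints or their two upstream bases, since position reveals candidates that scores miss.
3. Rank these separately, leading with whole-motif deletions and branchpoint or −2 changes, which are likeliest to disrupt recognition.
4. Flag new acceptor dinucleotides between branchpoint and natural acceptor, because overlap misses them.
5. Assay both groups alongside high scorers. This approach comes from inherited disease, so check its value in tumors against matched normal RNA.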